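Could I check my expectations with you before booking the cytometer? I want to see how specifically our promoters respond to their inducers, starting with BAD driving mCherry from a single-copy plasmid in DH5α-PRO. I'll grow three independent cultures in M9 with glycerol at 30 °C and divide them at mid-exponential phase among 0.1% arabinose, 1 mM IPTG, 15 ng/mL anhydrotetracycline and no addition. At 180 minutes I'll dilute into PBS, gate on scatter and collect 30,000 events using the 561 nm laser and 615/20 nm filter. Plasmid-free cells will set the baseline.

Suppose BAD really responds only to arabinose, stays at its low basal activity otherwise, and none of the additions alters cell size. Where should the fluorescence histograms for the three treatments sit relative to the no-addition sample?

The arabinose histogram should sit well to the right of the no-addition sample, while the IPTG and anhydrotetracycline histograms should lie essentially on top of it. Those three uninduced samples will probably be at or just above the plasmid-free baseline, since basal BAD expression from a single copy is very low.

For arabinose, 0.1% is a strong inducing dose, and glycerol won't cause the catabolite repression that glucose would. Some mCherry will still be maturing at 180 minutes and 30 °C, but plenty will be fluorescent by then. IPTG and anhydrotetracycline release LacI and TetR, which, on your assumption, leaves BAD output unchanged. With cell size also unchanged, there is no reason for those peaks to move.

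I did wonder whether anhydrotetracycline could add a signal of its own, because tetracyclines fluoresce. To shift that histogram, it would have to accumulate in the cells and be excited appreciably by your laser. But it absorbs mainly in the ultraviolet to blue, with next to no absorption at 561 nm. And 15 ng/mL is only about 35 nM, even before you dilute into PBS. Allowing for some uptake, I still wouldn't expect anything visible above autofluorescence in the 615/20 channel.

So go ahead and book the cytometer. In each of your three cultures, expect one bright sample and three dim ones that overlap.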